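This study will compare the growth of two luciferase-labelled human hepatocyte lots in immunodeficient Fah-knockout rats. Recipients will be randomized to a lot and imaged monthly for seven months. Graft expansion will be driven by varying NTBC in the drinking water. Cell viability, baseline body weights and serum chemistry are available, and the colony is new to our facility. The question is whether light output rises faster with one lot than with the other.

**Exposure.** Both arms will receive NTBC on one prespecified calendar. Rescue will not await weight loss, which reflects liver injury poorly in rats. Waiting would risk losing most recipients before the late scans and would give survivors unequal selection. A continuously reduced dose is also unsuitable because it is lethal within weeks.

**Calibration.** Small untransplanted groups will first establish a concentration that produces substantial injury while prolonging survival. We expect 0.05 mg/L to behave like withdrawal and 0.5 mg/L to be too mild. We will then select the longest phase tolerated through repeated cycles, using survival, ALT, AST and fibrosis. Nine-day phases are excluded because they can be expected to kill about half. Ki67 staining must show host proliferation of around 3% with cycling, and suppression by retrorsine.

**Procedure.** Unless calibration requires a change, the following will be fixed before randomization:

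1. Maintenance water will contain 5 mg/L NTBC.
2. Retrorsine, 30 mg/kg intraperitoneally, will be given fourteen days before surgery.
3. Cycles of 7 days at 0.2 mg/L and 4 days at 5 mg/L will begin seven days before surgery.
4. Each rat will receive 2.5 million cells intraportally.
5. Staff will follow a dated water sheet through the final scan.

**Deviations.** Weight loss or clinical deterioration may prompt early rescue or euthanasia. No injury phase may be prolonged. Rescues and deaths will be reported by arm.

**Analysis.** Log light output will be modelled against lot, time and their interaction, with a random effect for rat. Serum human albumin will provide a second measure, and the human-marker-positive fraction of whole sections from three lobes will confirm repopulation. Partial replacement is expected, and stalled grafts will remain in the analysis.

**Limitations.** The regimen has a narrow evidence base. The contribution of scheduling has not been separated from those of dose and retrorsine, and this design will not separate it.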